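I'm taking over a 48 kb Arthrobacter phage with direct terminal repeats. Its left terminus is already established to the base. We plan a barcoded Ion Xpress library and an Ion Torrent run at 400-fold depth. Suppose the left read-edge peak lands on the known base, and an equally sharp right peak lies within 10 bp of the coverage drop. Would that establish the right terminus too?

For the unknown end, I'd be checking one readout against another that shares its upstream process. A failure there would carry into both, and success elsewhere wouldn't exclude it.

I'm reminded of the two signalling proteins used to stain DNA breaks. They track repair in some cell lines, but in others both disappear with the DNA still broken, possibly because their common pathway is impaired.

Here the common pathway is library construction, and the left end is my well-behaved cell line. If the right tip is poorly represented, its peak and coverage drop will both sit too far in. I'd trim real sequence from the repeat while believing I had a positive control.

So no. Ion Xpress libraries can give one accurate end and another about 75 bp short, however sharp or reproducible the peak. This is unexplained and known from few phages, so 75 is neither a correction nor a ceiling.

I'll mark the right end approximate and the repeat length a likely minimum. Then I'll sequence virion DNA by Sanger run-off, with an outward primer inside the repeat, 150–250 bp before the right peak. The coordinate I report will be the base preceding the extra A, where the trace falls to half height.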